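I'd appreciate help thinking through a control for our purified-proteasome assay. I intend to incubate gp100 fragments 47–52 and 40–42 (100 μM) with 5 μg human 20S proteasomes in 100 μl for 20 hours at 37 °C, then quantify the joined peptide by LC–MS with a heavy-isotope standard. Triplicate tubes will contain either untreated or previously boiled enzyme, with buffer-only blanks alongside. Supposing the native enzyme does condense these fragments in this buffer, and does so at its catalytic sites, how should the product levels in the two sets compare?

Let's follow a proteasome into each tube. In the untreated one, we have roughly 70 nM of intact particles surrounded by more than a thousandfold excess of peptide. Fragments diffuse into the chamber, and occasionally one forms an ester with a catalytic threonine and is attacked by the other's amino terminus. The 20S particle is sturdy, so it should keep working for much of the incubation. In the boiled tube, its subunits have unfolded and aggregated. Cooling will not rebuild them, because assembly needs chaperones and propeptides that the mature preparation lacks.

Now we follow the joined peptide, which may wait many hours for measurement. It can re-enter an active proteasome and be cut, and the starting fragments can be trimmed too. Could that erase the difference? Hydrolysis is favoured in water, so we should expect a low yield that may plateau or decline. But formation continues while the fragments remain, and LC–MS can detect a very small converted fraction. In the boiled tubes, unactivated peptides have no appreciable way to join at 37 °C, so the background should be very low.

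We might also worry that these concentrations drive a reaction that cells would rarely perform. They do favour condensation, and that limits any claim about its importance in cells. However, both sets receive the same concentrations, and we are asking only about catalysis in this buffer, so the comparison is unaffected.

We should therefore see clearly more joined peptide with untreated enzyme, although probably only a small fraction of the input, while the boiled tubes sit at or near the buffer-only blanks. If product is undetectable in the boiled tubes, we should report it as below the detection limit rather than calculate a fold difference.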